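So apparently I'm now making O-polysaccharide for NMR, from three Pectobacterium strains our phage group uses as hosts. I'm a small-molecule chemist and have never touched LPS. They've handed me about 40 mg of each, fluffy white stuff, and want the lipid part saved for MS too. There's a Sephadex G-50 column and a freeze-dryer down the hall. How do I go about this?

Cleave off the lipid with mild acid. Reserve 5 mg of each LPS and heat the rest in 4 mL of 2% acetic acid at 100 °C until lipid A precipitates, usually within one to three hours. Avoid unnecessary heating, since some sugars are labile.

Cool and centrifuge at 13,000 × g for 20 minutes. Wash the pellet twice with water, freeze-dry and store frozen for MS. If it won't pellet, extract with chloroform/methanol.

Run the supernatant on G-50 in 50 mM pyridinium acetate, pH 4.5, monitoring by refractive index or phenol-sulfuric acid assay. O-polysaccharide elutes first, but keep the later fractions too.

Freeze-dry, exchange twice from D2O and dissolve in 0.55 mL for NMR. Warming to 50 °C sharpens broad lines. Take one strain through before committing the others.

Strains can cleave differently, so pilot 1 mg of each, sampling hourly for silver-stained SDS-PAGE beside untreated LPS. If the bands persist, try 4% acid, checking for damage against a second hydrolysis method.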